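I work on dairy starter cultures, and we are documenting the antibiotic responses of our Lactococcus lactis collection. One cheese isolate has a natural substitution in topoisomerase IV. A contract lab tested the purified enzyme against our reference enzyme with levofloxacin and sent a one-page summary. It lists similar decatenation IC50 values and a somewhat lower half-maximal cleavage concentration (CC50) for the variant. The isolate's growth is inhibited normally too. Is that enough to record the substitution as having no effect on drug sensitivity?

For now, record "potency retained, classification undetermined". The summary omits how much DNA gets broken. A resistant enzyme may keep its IC50 and have a reduced CC50 while its maximal cleavage dwindles to very little. Normal growth inhibition does not settle this, because sensitive gyrase in the same cell can mask resistant topoisomerase IV.

Ask the contractor for the following:

1. They should supply linear plasmid as a percentage of input DNA at every dose, including zero, without normalising to each maximum.
2. They should confirm saturation, matched enzyme and DNA concentrations, and comparable activity without levofloxacin.
3. They should fit cleavage = baseline + A × c^h / (CC50^h + c^h) separately for each enzyme, with c as concentration, h as Hill slope and A as the rise above baseline.
4. They should report A(variant)/A(reference) with replicate uncertainty.

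A ratio near one, together with the retained potency, supports your proposed entry. A ratio around one-fifth or lower points to biochemical resistance, and a milder reduction is a partial response. Few variants underpin those figures, so record the ratio itself alongside your call.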